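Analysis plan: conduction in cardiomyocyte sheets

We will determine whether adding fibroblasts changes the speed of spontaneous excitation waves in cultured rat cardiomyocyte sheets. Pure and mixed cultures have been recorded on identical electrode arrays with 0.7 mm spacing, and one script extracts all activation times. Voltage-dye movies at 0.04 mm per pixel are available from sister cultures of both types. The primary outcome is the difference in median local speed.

We will accept a speed ranking only if it persists toward finer spacing. A coarse array averages differently oriented arrival-time gradients, which partly cancel, so tortuous waves appear faster and more planar. If one culture type has more tortuous waves, the ranking can reverse despite identical arrays. Planarity measured on those arrays cannot exclude this.

1. We will select steady movie segments recorded under conditions matching the array sessions.
2. We will downsample the signals in steps from 0.04 mm to about 0.7 mm, detecting upstrokes and clustering them into waves afresh each time.
3. From arrival times T, we will calculate speed, v = 1/√((∂T/∂x)² + (∂T/∂y)²). From phase optical-flow vectors u at the upstrokes, we will calculate planarity, P = ‖Σu‖/Σ‖u‖.
4. We will plot speed, planarity, wave count, and interwave interval against spacing for each culture type, then repeat with a second detector.

Crossing speed curves will be reported as a scale-dependent ranking. Because dye and electrode signals differ, we will not use the movies to derive a correction factor.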